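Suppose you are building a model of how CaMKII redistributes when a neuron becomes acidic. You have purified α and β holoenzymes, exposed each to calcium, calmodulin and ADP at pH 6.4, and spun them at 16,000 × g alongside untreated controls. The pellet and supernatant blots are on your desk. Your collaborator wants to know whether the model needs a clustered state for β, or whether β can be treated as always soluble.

A pellet band comes from particles that reached the bottom before the rotor stopped. Clusters of α get there at 16,000 × g, but most β clusters do not, probably because they are smaller or less dense. Your blot counts them as soluble, and your model would inherit that mistake.

So measure again before you model. Pre-clear each stock at 100,000 × g for 45 minutes at 4 °C. Repeat the induction, with controls at pH 7.4 containing EGTA and no calcium, calmodulin or ADP. Now comes the change that matters: spin equal volumes at 100,000 × g for 30 minutes at 4 °C. Divide pellet by pellet plus supernatant, and report the induced fraction, the control fraction and their ratio.

Will some free kinase come down? Yes, and the control tells you how much. Nothing corrects for clusters you never collected.

Keep parallel reactions at 16,000 × g to compare the isoforms. If β rises above background at the higher force, give it a clustered state, expecting a weaker response than that of α.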